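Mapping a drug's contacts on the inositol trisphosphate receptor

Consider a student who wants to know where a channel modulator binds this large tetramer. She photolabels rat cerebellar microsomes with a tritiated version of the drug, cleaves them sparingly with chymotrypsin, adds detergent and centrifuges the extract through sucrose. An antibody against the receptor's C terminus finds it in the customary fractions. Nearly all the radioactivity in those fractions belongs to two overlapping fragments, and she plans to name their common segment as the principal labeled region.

So far, she has located only the label that stayed with the antibody's target. A cleaved receptor may let go of a large, strongly labeled piece on solubilization, and the antibody would miss any piece lacking its epitope. Normal sedimentation offers little reassurance. With shape and density unchanged, a particle retaining 90% of its mass moves at about 0.9^(2/3), or 93%, of its former rate.

Such losses are sparsely documented and may not occur here. The following procedure tests for them.

1. Centrifuge three samples in parallel: undigested material, a labeled digest, and a digest labeled in the presence of excess unlabeled drug.

2. Measure protein and tritium on gels of every fraction, including the pellet.

3. Establish the identity of each competable band by mass spectrometry or N-terminal sequencing. Take particular care with the crowded upper fractions, where a receptor fragment is easily dismissed as another drug-binding protein.

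4. Measure fragments wherever they appear. The label-to-stain ratio without competitor, less the ratio with competitor, gives specific labeling per unit mass.

5. To obtain shares, divide each competable signal by the proportion of its fraction loaded, add across fractions, and express each fragment's sum relative to the receptor total. If released regions hold a fraction f, even a segment with all the peak's label has only (1 − f) of the whole. While f is unknown, claims must be confined to the peak.

6. Balance the total against undigested receptor, and electrophorese an unfractionated digest of labeled, purified receptor. A labeled band that the peak lacks points to shedding, with the caution that purified protein may label or cleave differently.

7. Draw all fragments on one map, keeping precursors with their products and using unlabeled overlaps to trim candidate regions. Boundaries based on mobility remain approximate.

If a second labeled region emerges, it may line the same pocket. Labeling alone cannot count sites or rank their affinities.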